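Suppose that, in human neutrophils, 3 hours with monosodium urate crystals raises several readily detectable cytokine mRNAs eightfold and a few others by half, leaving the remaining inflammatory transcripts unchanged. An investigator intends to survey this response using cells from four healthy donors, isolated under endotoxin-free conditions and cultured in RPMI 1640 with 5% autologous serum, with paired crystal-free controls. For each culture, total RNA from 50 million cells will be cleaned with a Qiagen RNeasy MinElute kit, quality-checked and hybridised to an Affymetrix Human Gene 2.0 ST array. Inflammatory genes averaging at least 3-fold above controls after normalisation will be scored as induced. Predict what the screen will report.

The messenger RNA begins in neutrophils, which contain little RNA, and some of which will clump, release extracellular traps or lyse on meeting urate crystals. RNA from ruptured cells will be degraded or discarded with the medium, and aggregates could be left behind at harvest. To hide an eightfold rise, however, these losses would have to deplete the induced transcripts nearly threefold relative to other RNA. A general loss mainly lowers yield, which equal input and normalisation correct. Lysing the whole culture pellet, including adherent material, should leave ample RNA. Fifty million cells give roughly several micrograms to low tens of micrograms, within the column's capacity and far above the array's needs. Cleanup discards mainly RNA shorter than 200 nucleotides, so cytokine messages are retained, and the quality check would expose serious degradation.

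The RNA then becomes labelled complementary DNA and binds to probes. Background and normalisation tend to compress ratios, but an eightfold change would have to lose nearly half its size on the logarithmic scale to miss the cutoff. That is unlikely for readily detectable transcripts, unless one is already near saturation.

Noise or cross-hybridisation could produce false hits among thousands of transcripts. However, each gene is summarised from many probes and averaged over four paired donors. Typical variation of a few tenths of a log2 unit is far below the 1.58 units required. Cross-hybridisation might occasionally lift a close relative of an induced chemokine, but would not generate the overall pattern.

The screen should therefore report the several strongly induced cytokine mRNAs, probably at roughly four- to eightfold, with few or no false positives. The transcripts raised by half will read around 1.2- to 1.5-fold and will not be scored, nor will the unchanged ones. The list will correctly identify the strong responders, although absence from it will not establish that a gene is unresponsive.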